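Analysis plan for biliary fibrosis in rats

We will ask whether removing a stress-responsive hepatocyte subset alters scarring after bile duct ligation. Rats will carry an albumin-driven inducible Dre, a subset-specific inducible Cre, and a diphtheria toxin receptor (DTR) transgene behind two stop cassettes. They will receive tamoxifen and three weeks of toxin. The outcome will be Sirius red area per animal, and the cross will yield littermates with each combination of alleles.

The primary contrast will be triple carriers minus Dre plus DTR littermates, with identical ligation, tamoxifen and toxin. Mice carrying Alb-DreERT2 and double-stop DTR develop very mild zone 1 and 2 fibrosis over four weeks of CCl4, tamoxifen and toxin, independently of the subset driver. We think a leaky remaining stop is the likeliest reason. Should rats prove similar, a Dre-negative comparator would assign that scar to ablation, whereas we anticipate that our chosen comparator will largely offset it.

A pilot will put a few Dre plus DTR rats through the full schedule, divided equally between toxin and vehicle, beside toxin-treated Dre-negative rats. A blinded reader will score each zone. Ligation itself scars the portal region, so we will judge background by the excess between groups within each zone.

Cre plus DTR rats and rats with both drivers but no DTR will be identically treated secondary controls. If pilot background approaches the anticipated effect and is greater with toxin, we will trial a lower dose and remeasure fibrosis and clearance before enrolling the main cohort.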